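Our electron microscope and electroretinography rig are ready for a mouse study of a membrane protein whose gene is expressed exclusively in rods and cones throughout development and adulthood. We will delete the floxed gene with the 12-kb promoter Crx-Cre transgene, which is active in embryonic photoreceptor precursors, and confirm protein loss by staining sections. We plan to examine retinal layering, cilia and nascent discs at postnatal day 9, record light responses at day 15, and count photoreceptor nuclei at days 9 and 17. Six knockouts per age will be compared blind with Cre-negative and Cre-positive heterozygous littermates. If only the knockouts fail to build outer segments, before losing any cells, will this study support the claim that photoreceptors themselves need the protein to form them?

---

The micrographs would show cilia without developing discs in mice whose photoreceptors lack the protein. To say that photoreceptors themselves need it, I have to attribute that defect to its loss from those particular cells. Could deletion elsewhere be responsible? Crx-driven Cre can act beyond rods and cones, including in bipolar cells and the pineal gland. But deleting a gene removes its protein only from cells that would have made it, and this gene is expressed exclusively in rods and cones at every age. Recombination in other retinal neurons, glia or pigment epithelium would therefore remove nothing they produce.

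Might Cre itself, or the transgene insertion, damage the retina? The Cre-positive heterozygous littermates carry both, so they should share any such damage. If they and the Cre-negative animals build normal outer segments, that explanation fails. Staining will also show whether deletion actually removed the protein, and patchy deletion would tend to weaken the defect.

Could the outer segments have formed and then degenerated? At day 9, discs are just beginning to accumulate at the ciliary tips, so electron microscopy catches construction as it starts, with very little time for an earlier round of building and collapse. Normal layering and nuclear counts at that age would show that the cells were produced and are still in place. Day 15 responses then test whether function emerges late, and day 17 counts track any subsequent loss.

Are six animals per age enough? They might miss a subtle change in length, but failure to build the structure is a large effect. If six knockouts all showed it and six controls did not, chance would produce such a clean split, in either direction, only about twice in a thousand tries.

Yes, I am confident that this outcome would support the claim that photoreceptors themselves need the protein to form outer segments. The study should proceed as designed.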